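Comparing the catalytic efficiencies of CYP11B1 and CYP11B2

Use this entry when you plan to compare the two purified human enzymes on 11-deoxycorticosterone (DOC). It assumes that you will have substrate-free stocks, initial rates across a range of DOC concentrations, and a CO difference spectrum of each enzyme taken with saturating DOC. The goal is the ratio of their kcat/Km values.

The usual approach divides Vmax by the CO-derived concentration, but dithionite reduces DOC-saturated CYP11B1 only in part, and any undercount inflates kcat. Enzyme left ferric is the leading explanation for low readings, with decay of the CO complex a less likely contributor. The poor reduction itself could reflect either a very low redox potential or obstruction by the steroid.

1. Add 400 µM DOC to about 1 µM ferric enzyme and confirm the peak near 392 nm. A393 / 0.096 estimates µM at 1 cm without requiring reduction.
2. Treat a substrate-free aliquot with 5 mM Cymal-5, then dithionite, then CO, because this fully converts wild-type CYP11B1.
3. Examine absolute spectra throughout, since they distinguish the complex (448 nm) from unreduced enzyme (392 nm) and P420 (420 nm). Include CYP11B2, which may also reduce incompletely and may respond differently to the detergent.
4. Subtract the reduced scan and calculate (ΔA450 − ΔA490) / 0.091 to cross-check step 1.
5. Measure rates without Cymal-5, whose substrate-like spin shift hints at interference.
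6. Calculate each efficiency from the CO concentration only if conversion is complete, P420 is absent and the estimates match. Otherwise, use the A393 concentration.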